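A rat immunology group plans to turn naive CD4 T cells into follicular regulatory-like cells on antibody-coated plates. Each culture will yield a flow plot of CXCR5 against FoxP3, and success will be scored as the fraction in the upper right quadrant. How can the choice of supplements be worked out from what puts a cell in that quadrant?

Start with TGF-β as the only added cytokine, at 5 ng/mL from activation, alongside anti-IFN-γ and anti-IL-4. The quadrant requires two markers together, so losing either removes a cell from the count. In mouse cultures, early TGF-β induces both. Extra IL-2 subtracts CXCR5, while IL-6 with IL-21 subtracts nearly all FoxP3. Omitting those supplements therefore preserves the overlap, about 40% by day 3.5. Whether rat cells follow suit needs checking, so run replicate wells without TGF-β and with each supplement separately. Retain a supplement only if it reproducibly increases double-positives.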